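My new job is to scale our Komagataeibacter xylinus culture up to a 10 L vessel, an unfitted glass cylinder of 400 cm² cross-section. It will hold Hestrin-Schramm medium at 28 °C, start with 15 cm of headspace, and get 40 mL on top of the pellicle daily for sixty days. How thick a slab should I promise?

Running out of room isn't a concern, as the feeds total only 6 cm. But I am assuming that a body which keeps gaining weight will stay afloat under repeated additions. When surface-bound growth gets covered, it resumes at the new surface, detached from what came before.

Even my 1 mm a day will do that to the pellicle. Whatever the pile's height, its thickest single piece would represent only a few days' growth, so I can't promise a slab from this setup.

I'll hang a rigid, level disc of woven stainless steel mesh at the initial meniscus, and let the first pellicle grow into it before feeding. I want 1 mm openings, since 0.2 mm won't anchor it and 2 mm would sacrifice more when I peel. With that disc left in, I can forecast one piece somewhat under 60 mm thick.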